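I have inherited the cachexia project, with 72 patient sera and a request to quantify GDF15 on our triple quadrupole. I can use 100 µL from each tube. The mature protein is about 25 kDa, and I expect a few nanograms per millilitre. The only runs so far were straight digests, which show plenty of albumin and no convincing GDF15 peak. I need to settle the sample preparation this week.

GDF15 is small enough to stay dissolved while acetonitrile drops the bulk proteins. My reflex is to dilute in buffer, but salt would make GDF15 precipitate at a lower solvent percentage, alongside albumin. The diluent has to be plain water.

I also should not stop at a cautious 50%, since albumin needs about 60% to clear. Urea stays out because it may hold albumin in solution, and the solvent partly unfolds proteins anyway.

So I will mix 100 µL of serum, 100 µL of water and 300 µL of acetonitrile. After 10 minutes of bath sonication at 20 °C and 10 minutes at 12,000 × g, I will vacuum-dry the supernatant.

The exact window is uncertain at this dilution. I will first run spiked pooled serum from 45% to 70% in five-point steps, staining for albumin and blotting for GDF15 in both fractions. Intact GDF15 added before versus after precipitation will give me recovery. Samples near 1 ng/mL may need a size-exclusion step as well.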